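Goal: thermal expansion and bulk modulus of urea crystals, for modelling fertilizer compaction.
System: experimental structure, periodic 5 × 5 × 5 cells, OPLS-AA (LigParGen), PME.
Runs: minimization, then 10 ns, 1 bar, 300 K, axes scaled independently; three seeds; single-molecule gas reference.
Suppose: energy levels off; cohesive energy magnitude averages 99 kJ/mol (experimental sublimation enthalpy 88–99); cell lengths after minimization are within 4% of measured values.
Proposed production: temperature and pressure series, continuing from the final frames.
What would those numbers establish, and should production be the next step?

The 4% agreement belongs to the minimized structure, while the 99 kJ/mol belongs to whatever the crystal became during 10 ns at 300 K. Those need not be the same solid. Minimization only finds a nearby local minimum, so starting from experiment can give good cell lengths even when the lattice would rearrange on warming.

OPLS-AA was fitted chiefly to liquid densities, vaporization enthalpies and molecular conformations, and LigParGen assigns charges from an isolated molecule. In liquids, errors in directional interactions partly average out. Urea's open tetragonal lattice depends on a particular hydrogen-bond network, with each oxygen accepting four bonds and substantial polarization. Nothing in that fitting ensures the network survives, and independently scaled axes give it room to distort.

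The energies would not reveal this. A rearranged crystal also reaches a plateau, and different packings often lie within a few kJ/mol, well inside your 11 kJ/mol experimental spread. The gas reference accounts for intramolecular energy, and adding RT, about 2.5 kJ/mol, puts you just above the measured range, which is no great concern. Three seeds address sampling noise but share any force-field error, and PME handles the long-range electrostatics without making the charges right. So the numbers would establish roughly correct cohesion and a local minimum near experiment. They would leave open whether the final frames are still the real crystal, and both expansion and bulk modulus depend strongly on packing.

Hold production until you have examined the structure in the trajectories from these runs, which requires no further simulation. Over the last few nanoseconds of each seed, compare the separate cell lengths with the room-temperature values, about 5.66 Å for a and b and 4.71 Å for c, and see whether the carbonyls still form antiparallel head-to-tail chains along c. If a and b remain equal, the lengths stay within a few percent and the chains persist, continue from those frames. If the axes split or the molecules reorient, switch to parameters developed for crystalline urea and repeat this equilibration from the experimental structure first.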